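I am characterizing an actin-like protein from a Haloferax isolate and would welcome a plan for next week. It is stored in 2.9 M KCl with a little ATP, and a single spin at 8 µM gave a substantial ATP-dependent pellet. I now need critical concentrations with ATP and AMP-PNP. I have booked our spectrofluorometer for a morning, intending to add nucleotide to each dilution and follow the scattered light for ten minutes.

Run a pilot before using that booking. An actin of this kind can pellet and still show no optical signal for hours. The most useful change is to try a crowding agent and read long endpoints.

1. Measure your stock accurately. Use a BCA assay in place of A280 if the protein has no tryptophan.
2. Get a reference without PEG. Incubate a dilution series with 2.5 mM MgATP for three hours at 37 °C, and spin for 30 minutes at about 436,000 × g. The x-intercept of pelleted against total protein gives the critical concentration (Cc). Avoid relying on the supernatant, where inactive protein can hide the plateau.
3. Remove the storage ATP by exchanging into 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
4. Do the decisive pilot, comparing 8 µM protein with and without 17.6% PEG 8000 after adding 3 mM MgATP. Give each condition ADP and no-protein controls. Track the final KCl and inspect for crystals, which PEG encourages. Adjust PEG until only ATP gives a strong signal, or leave it out if the plain sample is already bright.
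5. Set up tubes on both sides of the pelleting Cc, including several below it. After three hours at 37 °C, measure at 90° and 315 nm. Return to some later to verify that they have stopped rising.
6. Subtract blanks with the same PEG content. Fit I = b + m·max(0, C − Cc), where C is total protein, b is background and m is slope.
7. Repeat both assays with AMP-PNP, extending to lower concentrations because its threshold may be lower.

The assays can agree closely, but label both results apparent, as crowding may change Cc. The PEG level and timing come from one homolog, so let your pilot overrule them. Draw no conclusions about turnover in cells, because PEG bundles can be unusually stable. To see the bundles, use fluorescence microscopy, since this much salt crystallizes on negative-stain grids.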